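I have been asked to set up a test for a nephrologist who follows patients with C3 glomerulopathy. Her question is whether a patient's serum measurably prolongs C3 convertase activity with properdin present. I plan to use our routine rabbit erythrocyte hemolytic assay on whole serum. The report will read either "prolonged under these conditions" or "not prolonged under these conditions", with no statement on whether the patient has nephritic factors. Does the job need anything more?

I should run the routine assay as planned. Some nephritic factors stabilize the convertase only when properdin is blocked, and whole serum misses them, although most still bind in an ELISA containing properdin. If I were excluding nephritic factors or assigning subtypes, I would need hemolytic assays with and without blockade. Her question, however, concerns activity with properdin present, which is exactly what I am measuring. I will mix patient and normal serum 1:1, score at 30 and 40 minutes relative to pooled normal serum, and report against our healthy donor cutoff.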